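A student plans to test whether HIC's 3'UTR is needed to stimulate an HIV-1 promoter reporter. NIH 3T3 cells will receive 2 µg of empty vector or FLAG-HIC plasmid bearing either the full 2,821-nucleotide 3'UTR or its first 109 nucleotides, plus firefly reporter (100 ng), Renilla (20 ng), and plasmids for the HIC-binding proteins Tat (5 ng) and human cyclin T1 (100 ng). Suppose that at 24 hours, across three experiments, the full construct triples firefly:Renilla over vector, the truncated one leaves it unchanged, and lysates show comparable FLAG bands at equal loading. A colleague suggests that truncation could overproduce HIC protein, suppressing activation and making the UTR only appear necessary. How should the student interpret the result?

Let's start with what the colleague's explanation requires. Removing most of a long 3'UTR can stabilise an mRNA or improve its translation, and excess HIC could plausibly tie up Tat or cyclin T1. We would then expect clearly more FLAG-HIC from the truncated plasmid, enough to erase a threefold activation. Instead, we see comparable bands at equal loading, with the same tag on the same protein. Provided the blot is not saturated, it could hide only a modest difference, and we would need an implausibly steep dose response that also happened to land exactly at the vector level. The bands likewise rule out the truncated construct simply failing to express.

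We should also ask whether the ratio rose because Renilla fell. Renilla would have to drop to about a third, specifically with the full construct, while firefly held steady. Nothing here suggests that, and comparable FLAG expression argues against a general loss of transfection or cell health. The raw counts already collected will settle it.

So we can take the result at face value. In NIH 3T3 cells supplied with Tat and human cyclin T1, the 3'UTR beyond its first 109 nucleotides is needed for the threefold stimulation, and HIC protein at this level is not sufficient. Overproduction is not supported by the data. We have not yet shown that the UTR acts without the protein, which would be a separate experiment using a UTR-only or untranslatable construct.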